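A plant physiologist feeding labelled carbon dioxide to maize might assume that all the malate that becomes labelled is working in photosynthesis. Yet the final level can overstate that pool, probably because malate with other duties slowly picks up label too.

Someone purifying bacterial magnetic crystals makes a similar bet in measuring them by iron. Intact cells can survive the purification, and their iron probably swells the apparent harvest. In both cases the detector recognises an atom without knowing which pool it belongs to.

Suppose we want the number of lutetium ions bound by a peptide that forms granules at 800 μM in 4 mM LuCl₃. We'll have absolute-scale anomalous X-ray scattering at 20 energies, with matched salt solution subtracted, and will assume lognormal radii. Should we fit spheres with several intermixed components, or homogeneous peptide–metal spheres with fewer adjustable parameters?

Economy is attractive, but once again we are detecting an atom wherever it sits, and a model with one pool must put everything there. Bound lutetium is our working malate or free crystal. The uninvited pool is probably salt concentrated inside the granules, which subtracting bulk solution leaves behind. The simpler fit can thus report about ten times too many ions, sending us after binding sites that don't exist.

Take the first option, with three components: peptide–lutetium complex, peptide-free LuCl₃ and water. Fit the nonresonant, cross and resonant terms simultaneously, and quote only the complex's stoichiometry. Leaf pools can be distinguished by labelling speed, but our phases share one particle shape, so scattering won't split them uniquely. Report how the ratio depends on your density bounds, and check washed pellets by ICP-OES and ultraviolet absorbance.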